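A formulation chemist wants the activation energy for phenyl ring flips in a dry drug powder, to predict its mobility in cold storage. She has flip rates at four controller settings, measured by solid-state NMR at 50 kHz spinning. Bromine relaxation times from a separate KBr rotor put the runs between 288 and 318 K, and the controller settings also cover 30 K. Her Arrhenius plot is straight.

**1. Do the straight plot and matching ranges establish the barrier?**

No. The sample's offset from the controller can vary. KBr T1 changes only about 0.5% per kelvin here, and its calibration ends near 296 K. It can disagree with the KBr shift by roughly 10 K and inflate the range by half. That would lower her barrier by about a third and overpredict cold-storage mobility.

**2. What should she measure?**

Not every laboratory sees this, so she should compare three thermometers at her own settings, spinning rate and flows. Alongside T1, she needs the drift-corrected bromine shift, T = T_ref − (δ − δ_ref)/0.025, tied to a known temperature at slow spinning. Sealed neat methanol supplies the independent reading, T = 409.0 − 36.54Δ − 21.85Δ², between 180 and 330 K. Here Δ is the hydroxyl–methyl separation, and shifts are in ppm.

**3. Which temperatures enter the fit?**

She should compare offsets and ranges separately, then use methanol if another range matches within 1–2 K, without averaging in an outlier. The slope of ln k against 1/T is −Ea/R. If no pair agrees, she reports barriers on all three scales.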